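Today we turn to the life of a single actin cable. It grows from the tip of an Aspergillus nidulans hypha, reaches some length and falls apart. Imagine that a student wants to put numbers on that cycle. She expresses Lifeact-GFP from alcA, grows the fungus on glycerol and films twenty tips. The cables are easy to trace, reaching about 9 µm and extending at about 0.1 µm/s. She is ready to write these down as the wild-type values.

Those numbers mostly describe what her label has done. Lifeact stabilizes cables, possibly by competing with the cell's own actin-binding proteins, and derepression on glycerol already supplies too much. Cables become roughly three times too long and elongate six times too slowly.

How can she turn alcA down and still see anything? Threonine alone induces it strongly, giving swollen tips and actin meshes. Glucose at 0.1% represses it until almost nothing shows. The useful setting is 2% threonine with just 0.01% glucose, which yields less Lifeact than glycerol does.

She should grow hyphae overnight at 28°C in minimal medium with that mixture, then film them in it at five to ten frames per second for 30–60 s. Dividing each focused cable's length change by the time taken should now give roughly 0.4–0.6 µm/s, with lengths of 2–5 µm. If cables remain slow, she nudges the glucose up.

The evidence here is limited, and some stabilization may persist. A second strain carrying only GFP-tropomyosin, grown on glycerol, lets her judge how much.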